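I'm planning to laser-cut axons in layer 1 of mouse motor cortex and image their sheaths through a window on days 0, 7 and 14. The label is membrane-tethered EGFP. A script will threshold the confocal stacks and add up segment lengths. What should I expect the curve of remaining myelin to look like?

A brightness cutoff decides what exists in your analysis, and your manipulation may change brightness. Anything that fades below the cutoff leaves the tally while remaining in the sample. Neutrophils do this when isolation makes them shed an identifying enzyme, and an analyser files them as another cell type.

Sheaths can outlast their axons by weeks as bright pieces with thin, dim membrane between them. Confocal can miss that membrane, probably through limited detection, so your curve will probably fall further than the true length does. The size of the error is unmeasured.

Acquire all three time points by two-photon at 920 nm, which can pick up the connecting membrane. Set the script's threshold on sheaths already missing their axons, check its gaps by eye, and keep dim connections in the total.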